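Seeing no clumps of a lysine-free fluorescent protein stalled on yeast ribosomes, you might decide that such chains never aggregate. Yet removing lysines, intended only to prevent tagging for disposal, also leaves this protein scarce, possibly through misfolding.

In immune cells, depleting Sec22b to interrupt one transport route can also deplete compartments that help display antigens, perhaps by misdirecting their cargo. The route may then be overrated. In both cases, the manipulation costs something unplanned.

Exercise.

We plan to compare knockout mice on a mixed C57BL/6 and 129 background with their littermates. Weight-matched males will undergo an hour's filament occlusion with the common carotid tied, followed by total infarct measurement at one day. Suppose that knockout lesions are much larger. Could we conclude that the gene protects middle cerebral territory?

Solution. Not yet. The tie is the manipulation, and its unplanned cost may be posterior cerebral flow, which is carotid-dependent in about half of C57BL/6 mice. If more knockouts have that anatomy, plumbing would masquerade as lost protection.

In C57BL/6, carotid closure can add hippocampal and thalamic infarcts, making lesions about twice as big. Reports conflict, and this background needs its own check, so score those structures separately in each genotype. Then pilot surgery with the common carotid open, the pterygopalatine temporarily tied against collateral flow, and a 1.5 mm coating that leaves the posterior artery's origin clear. Confirm that damage stays within middle cerebral territory before comparing volumes.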